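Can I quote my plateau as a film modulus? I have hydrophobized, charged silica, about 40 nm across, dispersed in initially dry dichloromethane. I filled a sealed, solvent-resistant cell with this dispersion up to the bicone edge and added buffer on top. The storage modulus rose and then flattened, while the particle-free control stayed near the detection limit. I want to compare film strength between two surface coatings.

A hasty verdict of sedimentation would throw away a usable measurement. That artifact occurs when dense particles sit above the interface in an oil that absorbs water, such as octanol. The water appears to destabilize them, and their aggregates pile up where the bicone senses them. Your particles are in dichloromethane, which lies beneath the buffer. Silica is denser than that solvent, so anything that aggregates heads for the floor of the cell, away from the interface.

So yes, treat the plateau as the modulus of the interfacial layer, subject to the ordinary checks. Confirm that the interface stayed level with the bicone edge, that the torque is comfortably above the instrument's limit and that your strain lies in the linear range. Correct for bulk drag as usual.

For the comparison, hold particle concentration, buffer, temperature and frequency constant, and measure several fresh interfaces for each coating. Let each reach its plateau, record both moduli, and finish with an amplitude sweep. Then compare the plateau values and yield strains against the scatter between repeats.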